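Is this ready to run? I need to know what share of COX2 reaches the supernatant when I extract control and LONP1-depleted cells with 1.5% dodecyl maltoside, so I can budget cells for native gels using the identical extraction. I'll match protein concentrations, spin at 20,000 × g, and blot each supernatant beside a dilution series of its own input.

Best answer. Most people would worry that depletion lowers total COX2, but comparing each sample with its own input covers that.

A subtler issue is that material lost from solution can go by several routes, so blaming one inflates it. Cell acidification similarly overstates maximum glycolysis if a sugar-independent background, probably measurement error or another acid, is included. With COX2, the pellet can contain much that sonication would release, and calling it all aggregate exaggerates aggregation.

That may well describe your pellet, but the mistake arises only when you assign a cause to the loss. You're measuring yield, and pelleted COX2 is unavailable to your gel whatever its state. Run it as written, keep the extraction gentle, and scale up the cultures according to the soluble COX2 recovered.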